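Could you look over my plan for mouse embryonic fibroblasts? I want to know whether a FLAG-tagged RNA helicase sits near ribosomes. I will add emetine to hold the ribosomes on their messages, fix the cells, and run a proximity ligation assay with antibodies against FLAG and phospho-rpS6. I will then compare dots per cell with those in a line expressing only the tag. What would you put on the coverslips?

Add drug-free cells and drop the emetine. Emetine and strong cycloheximide (200 µg/ml, one hour) reduce one RNA-binding protein's signal with phospho-rpS6 in HeLa cells, so you could miss a real association. Your fibroblasts need their own check. If you need stabilization, use cycloheximide at 100 µg/ml for 15 minutes, which preserves that HeLa signal. Don't call any drop release until you have measured both antibody targets and followed the helicase on a sucrose gradient. Keep the mild treatment if its counts match drug-free counts, and otherwise fix untreated cells.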